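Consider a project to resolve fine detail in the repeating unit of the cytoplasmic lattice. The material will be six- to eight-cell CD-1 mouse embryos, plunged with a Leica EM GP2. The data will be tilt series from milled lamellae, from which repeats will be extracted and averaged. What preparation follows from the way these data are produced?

An average improves with particle number and with the signal in each particle.

Number depends on lamellae. Separated blastomeres can be milled automatically and yield more lamellae per embryo, with their lattices preserved. Hence we dissociate.

Signal requires vitreous ice, which depends on cooling rate and cryoprotectant. A lone 35 µm cell cools faster than a whole embryo, and it vitrifies in 2.33% each of DMSO and ethylene glycol. The whole-embryo recipe therefore supplies 7.5/2.33, or about three times, the necessary amount, while passing every ice check.

Signal also depends on how well protein stands out from its surroundings, which surplus cryoprotectant may impair. Low-dose blastomeres do show better contrast than high-dose embryos. Attributing that to dose remains an inference, since hardware and milling could produce much of the difference.

The procedure is the same either way. Remove the zona, trypsinize briefly, wash and pipette apart. Equilibrate in KSOM at 1.75% each and then 2.33% each, for 3 minutes per bath. Spread the cells, blot for 6 seconds, plunge within about 10 minutes of starting dissociation, and mill automatically.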